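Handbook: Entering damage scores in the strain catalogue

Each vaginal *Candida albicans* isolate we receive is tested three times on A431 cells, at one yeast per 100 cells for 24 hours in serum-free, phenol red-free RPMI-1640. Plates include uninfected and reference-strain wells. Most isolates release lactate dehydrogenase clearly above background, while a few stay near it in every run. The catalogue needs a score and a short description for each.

Low readings are normally taken to mean weak damage, an interpretation that fails in serum-free DMEM because most vaginal isolates scarcely filament there. Our infections use RPMI, which supports hyphae, and most isolates register, so the ordinary interpretation stands.

1. Subtract the uninfected signal, because healthy cells also release some enzyme.
2. Express the remainder as a percentage of the same plate's background-corrected reference, so that plates are comparable.
3. Average the runs to reduce noise.
4. Describe consistently low isolates as weakly damaging in this assay, since scores apply to these conditions.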